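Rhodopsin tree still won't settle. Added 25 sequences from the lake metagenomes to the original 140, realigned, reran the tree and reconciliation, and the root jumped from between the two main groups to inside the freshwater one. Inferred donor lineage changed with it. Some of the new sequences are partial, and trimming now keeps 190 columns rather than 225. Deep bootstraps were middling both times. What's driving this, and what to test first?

Most likely the root was always weakly supported, and the partial sequences tipped it by costing you 35 columns. Reconciliation roots are sensitive to tree error and frequent transfer. The donor depends on the root, so that change is probably the same problem.

First, rerun the original 140 on the new 190 columns. If the root jumps, trimming or realignment is responsible. Restore the original alignment, add the new sequences with MAFFT --addfragments --keeplength, and retain the original 225 columns.

If it stays, add only the near-complete newcomers, then the partials. Place disruptive fragments afterwards with EPA-ng. If complete sequences move it, check for long branches or chimeras, though better sampling could be a real improvement.

Also root both trees by minimal ancestor deviation, which tolerates those problems better. If that root holds, prefer it unless rates are very uneven.

Finally, reconcile across bootstrap trees with ALE and try a close outgroup. If both roots remain plausible, report the donor as unresolved.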